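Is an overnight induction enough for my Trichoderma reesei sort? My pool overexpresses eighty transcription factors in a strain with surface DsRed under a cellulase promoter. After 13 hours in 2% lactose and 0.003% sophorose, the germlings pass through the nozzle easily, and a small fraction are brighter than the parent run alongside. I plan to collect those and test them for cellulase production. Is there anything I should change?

Go ahead with your germlings. Several days of induction followed by protoplasting is worth the trouble when a library alters glycosylation, protein degradation or metabolism, whose effects may emerge only once secretion is heavy. You are varying transcription factors, which can act on the reporter's promoter early in induction, and your bright fraction shows that differences are already visible. Sort those cells into separate wells, let them sporulate, and confirm their secreted enzyme activity in flasks against a parent carrying the same marker.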